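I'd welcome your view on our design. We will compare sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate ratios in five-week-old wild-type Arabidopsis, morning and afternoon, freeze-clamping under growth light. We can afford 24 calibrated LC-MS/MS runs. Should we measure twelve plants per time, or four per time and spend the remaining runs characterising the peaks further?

You are reading a total as one functional pool, which misleads when other material makes up much of it. That is how weighing a mixed seaweed precipitate overstates its alginate. In cassava and maize, much of the SBP peak does not label in ¹³CO₂, probably owing to an inactive pool or a mimic, so the ratio exaggerates restriction at SBPase.

That error requires a substantial signal from outside the cycle. You are using Arabidopsis, where SBP labels along with the other intermediates and the problem has not appeared. Further characterisation would cost you two thirds of your plants for little return.

Take twelve plants per time and use the total amounts. Keep the leaves unshaded as you clamp, randomise the run order, calculate the ratio for each plant, and compare the two groups.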